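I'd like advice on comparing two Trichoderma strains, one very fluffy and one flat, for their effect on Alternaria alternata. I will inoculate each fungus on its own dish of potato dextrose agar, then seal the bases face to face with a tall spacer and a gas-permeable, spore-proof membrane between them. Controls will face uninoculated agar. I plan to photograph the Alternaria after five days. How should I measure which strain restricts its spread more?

Most people would measure the Alternaria colonies from photographs, and that is the right choice here.

Photographs can mislead when Trichoderma grows onto a pathogen and the question is how heavily it colonizes. They show neither thickness nor buried growth, which is why such comparisons can need a DNA count. Your fungi sit on separate dishes with a membrane between them, so only volatiles cross. There is no hidden colonization to miss, however fluffy one strain becomes.

Start replicate assemblies with Alternaria plugs of the same size and age, and seal and incubate the controls in the same way. On day five, or sooner if the controls approach the rim, photograph each Alternaria dish beside a ruler. Trace the colony outline and calculate

inhibition (%) = 100 × (C − T) ÷ C,

where C is the mean control area and T is the area of the exposed colony.

Compare the strains using each assembly as one replicate. If one gives clearly and consistently greater inhibition, conclude that it restricts spread more in this assay.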